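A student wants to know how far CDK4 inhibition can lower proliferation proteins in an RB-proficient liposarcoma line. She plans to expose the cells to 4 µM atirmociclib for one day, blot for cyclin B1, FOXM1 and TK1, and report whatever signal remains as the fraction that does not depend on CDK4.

Her conclusion rests on a single micromolar dose, which she assumes gives the deepest suppression.

**1. Why question that assumption?**
In RB-proficient prostate cancer cells, lower doses of atirmociclib suppress E2F-regulated proteins, yet several come partway back at 4 µM, conceivably because the drug reaches other CDKs. If her liposarcoma cells behave similarly, she would call some protein CDK4-independent that a smaller dose would have removed.

**2. How can she find out?**
She should treat triplicate cultures for 24 hours with vehicle, 4 µM and a few lower doses. Each sample is divided between DNA staining and a blot for her three proteins plus phospho-RB. She needs both, since bands can strengthen without an obvious G2/M increase. An RB-deficient line and the more selective AU2-94 serve as controls, with growth measured at matching doses.

**3. Which dose should she use?**
She can keep 4 µM if the markers stay low, G2/M does not rise and the RB-deficient line grows normally. Otherwise, she should use a lower dose that gives both marker suppression and G1 arrest.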